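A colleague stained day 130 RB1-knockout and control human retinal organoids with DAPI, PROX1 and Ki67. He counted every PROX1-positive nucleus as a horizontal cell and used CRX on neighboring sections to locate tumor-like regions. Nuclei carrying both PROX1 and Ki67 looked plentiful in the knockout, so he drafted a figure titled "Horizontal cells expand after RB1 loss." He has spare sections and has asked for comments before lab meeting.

The images do not yet support that title. RB1-null cone precursors can express PROX1 while dividing, which would produce this appearance even if horizontal cells were becoming scarcer. His CRX sections locate regions but cannot show whether any counted nucleus belongs to the cone lineage.

He should stain the spares with DAPI, PROX1, Ki67 and CRX together, checking that CRX marks the tumor-like cells and leaves control horizontal cells unlabeled. Using z-stacks, he should split PROX1-positive nuclei into CRX-negative candidates and CRX-positive cone-like cells, then score Ki67 in each group.

The revised figure should show three quantities for each genotype: candidates per organoid, cycling candidates divided by all candidates, and double positives divided by all PROX1-positive nuclei. If the last is high, LHX1 is worth testing as an alternative. Any cycling candidates need a further panel with VSX2, because progenitors can also express PROX1.

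Since this correction has not been benchmarked, agreement with single-cell RNA sequencing would strengthen whichever conclusion emerges.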